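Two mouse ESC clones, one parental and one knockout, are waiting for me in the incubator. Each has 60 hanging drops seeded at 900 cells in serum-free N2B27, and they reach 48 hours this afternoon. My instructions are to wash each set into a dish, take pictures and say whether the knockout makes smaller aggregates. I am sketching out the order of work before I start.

I must photograph about ten intact drops per clone before washing anything off, then count and size every aggregate. Even parental cells typically form several unequal aggregates in N2B27 drops, unlike in serum with LIF or in round-bottomed wells. Smaller knockout aggregates could therefore just reflect cells divided among more bodies.

Evidence for this tendency is limited, so each clone needs its own mean count, k. I will compare counts and full size distributions, keeping the little ones, and check each harvest against 60 × k × fraction recovered.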